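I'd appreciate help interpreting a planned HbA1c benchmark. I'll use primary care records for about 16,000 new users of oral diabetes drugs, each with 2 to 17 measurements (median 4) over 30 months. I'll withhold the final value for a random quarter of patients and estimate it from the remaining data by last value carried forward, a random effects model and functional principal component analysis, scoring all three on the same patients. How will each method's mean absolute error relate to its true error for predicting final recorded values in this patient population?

Let's imagine the benchmark runs cleanly but gives misleading errors, and work backwards to what could have caused that.

Our first suspect is an unlucky draw of patients. A quarter of 16,000 gives us about 4,000 test values. If absolute errors have a standard deviation of roughly 0.8 HbA1c percentage points, the standard error of each mean is 0.8 divided by 63, or about 0.013. Because we score every method on the same patients, difficult cases affect all three, and the paired differences should be at least about as precise. Another draw could swap methods separated by 0.01, but would hardly disturb a gap of 0.05 or more.

Next we ask whether the test cases differ from the target. Final measurements may be unusual, since poor control can prompt testing and some patients leave follow-up early. That would matter if we wanted HbA1c at an arbitrary date. But our target is the final recorded value in this population, which is exactly what we sample. Even patients with two measurements stay in, because all three methods can predict from the one that remains.

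Finally, could the models have seen the answers? Fitting or tuning on withheld values would flatter them without any visible warning, but the plan uses only the remaining data. A patient's earlier readings and other patients' final readings are legitimate inputs. Withholding removes only about 5% of all measurements, so the population fits should barely suffer either.

We should therefore expect each mean absolute error to be an essentially unbiased estimate of that method's true error for final recorded values in this population, within roughly 0.02 to 0.03 percentage points at 95% confidence. The comparison is fair as planned, and differences clearly beyond their paired uncertainty can be taken as real.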